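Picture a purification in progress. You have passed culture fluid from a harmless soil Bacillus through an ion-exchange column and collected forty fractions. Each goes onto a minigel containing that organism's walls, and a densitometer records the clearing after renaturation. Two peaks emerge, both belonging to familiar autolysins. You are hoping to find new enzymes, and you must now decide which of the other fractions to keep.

Keep them all until you have rescreened. Your densitometer sees wall loss, and a dense mesh can probably be nicked without falling apart. So embed autoclaved cells of a less cross-linked mutant of that same isolate. Borrowing another strain may cost you sensitivity.

Make one gel with the wall polymers present and another with them stripped, because stripping can either erase activity or enhance it. Run equivalently treated parental cells too, since this trick has only one enzyme behind it. And remember that a negative fraction may still contain a hydrolase.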